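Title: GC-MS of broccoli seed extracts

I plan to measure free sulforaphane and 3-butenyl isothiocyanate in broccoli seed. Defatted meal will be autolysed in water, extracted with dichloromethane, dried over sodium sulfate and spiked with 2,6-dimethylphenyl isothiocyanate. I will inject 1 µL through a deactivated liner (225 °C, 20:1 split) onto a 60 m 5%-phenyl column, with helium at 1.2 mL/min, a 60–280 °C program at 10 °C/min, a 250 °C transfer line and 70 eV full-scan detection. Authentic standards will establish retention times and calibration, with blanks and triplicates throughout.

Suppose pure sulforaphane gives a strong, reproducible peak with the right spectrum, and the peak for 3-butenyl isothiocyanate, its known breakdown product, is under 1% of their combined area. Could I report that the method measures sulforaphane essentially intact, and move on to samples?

Sulforaphane is a sulfoxide that eliminates methanesulfenic acid on heating to give 3-butenyl isothiocyanate. What a small product peak proves depends on where that reaction happens. Product formed in the inlet starts through the column with the injected sample and appears at its normal retention time. A peak below 1% is therefore good evidence of little inlet breakdown, which is plausible with a deactivated liner and a split injection lasting roughly a second or two. Differences in detector response are unlikely to conceal a large conversion.

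The column is a different matter. On 60 m at this flow and ramp, sulforaphane would elute at roughly 210 to 240 °C, after several minutes at temperatures that can drive elimination. Product formed along the way travels partly as slow sulforaphane and partly as the much faster alkene. It therefore arrives spread between the two retention times, as a low, raised baseline that ordinary integration ignores. Substantial loss could leave the discrete product peak almost unchanged.

The other observations do not exclude this. Surviving sulforaphane would still give the right spectrum, and a fixed temperature program would destroy a reproducible fraction. The correct spectrum does argue against major breakdown in the transfer line, where products would appear together with the parent. Calibration might compensate for a constant fractional loss, but would not show that the molecule survives, and the stable aromatic internal standard would not track its decomposition.

The method should not yet be reported as measuring sulforaphane essentially intact. Hidden breakdown on the column is a credible risk, although its size is uncertain, and two checks should precede samples. First, inspect the existing full scans for a raised m/z 113 and 72 signal between the two retention times. Second, compare the sulforaphane to internal standard ratio with that from a much shorter column giving cooler elution, keeping the inlet conditions unchanged. A flat trace and an unchanged ratio would support the claim with reasonable confidence.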